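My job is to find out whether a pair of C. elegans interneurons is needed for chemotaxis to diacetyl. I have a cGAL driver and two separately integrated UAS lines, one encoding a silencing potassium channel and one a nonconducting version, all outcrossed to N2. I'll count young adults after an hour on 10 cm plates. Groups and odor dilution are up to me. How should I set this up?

The working silencer and its dummy live in different strains. A dummy accounts only for what the two share, so anything peculiar to the working strain, such as activity without its trigger or damage where it integrated, will pass for the effect I intended.

If my channel line smells poorly to begin with, then, I would overrate these interneurons, or give them a job they don't have. I don't know that it does. But in fly larvae, the active UAS-TNT silencing strain apparently can lower odor attraction with no driver, even after backcrossing and at a dose giving maximal wild-type attraction. Inactive TNT is therefore an insufficient control there. The mechanism is unsettled, so I can only take this as grounds to check my worms.

I'll prepare four groups: each channel line with and without the driver. First I'll take the three controls through a diacetyl dilution series, and commit to the lowest concentration at which they all respond well and alike. Only then will I test the silenced worms, with the controls alongside. To claim a requirement at that concentration, I need them to do significantly worse than both the driven nonconducting line and the undriven working line.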